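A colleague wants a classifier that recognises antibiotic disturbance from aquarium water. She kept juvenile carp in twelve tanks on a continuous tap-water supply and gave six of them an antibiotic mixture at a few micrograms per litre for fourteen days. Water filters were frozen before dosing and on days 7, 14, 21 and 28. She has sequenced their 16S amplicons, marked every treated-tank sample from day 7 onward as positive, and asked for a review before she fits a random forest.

Relabel each date according to how far treated water differs from that day's control water. Day 14 is the best candidate for a positive. Days 21 and 28 should provisionally read "no detectable disturbance", because water can lose its shift within a week of washout even while fish skin stays altered. Day 7 is uncertain, since low doses can take two weeks to show clearly.

As things stand, half or more of her positives may resemble controls. The forest would probably learn tank identity and raise false alarms.

She should set aside test tanks, equalise read depth in the rest, and calculate Bray–Curtis dissimilarities. For each date, she should run PERMANOVA with tanks as replicates and see whether treated-to-control distances exceed those among controls and those at baseline. Only dates with excess divergence earn a positive label. Ambiguous dates stay out of training, and dosing history gets its own column.

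Evidence for these timings is thin, so her own distances should decide. Finally, scores in the test tanks should climb during dosing and drop afterwards.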